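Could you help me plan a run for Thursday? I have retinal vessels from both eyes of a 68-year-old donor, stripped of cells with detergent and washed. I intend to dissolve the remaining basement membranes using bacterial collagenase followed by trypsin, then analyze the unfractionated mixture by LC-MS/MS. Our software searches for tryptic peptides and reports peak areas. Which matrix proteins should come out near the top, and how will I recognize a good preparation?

Laminins and collagen IV should both rank high. You might predict that collagenase would push collagen IV down to nidogen's level, since the helical fragments escape your search. That forecast would be about three to five times too low, probably because the surviving NC1 domains supply intense tryptic peptides.

1. Suspend the membranes in 150 µL PBS, add 50 µL collagenase at 1,000 U/mL, and incubate for 24 hours at 37°C.
2. Reduce, alkylate and trypsinize overnight. Verify complete dissolution by centrifugation and microscopy.
3. Desalt the entire digest, because discarding the collagenase supernatant would lose released collagen IV. Inject 2 µg in triplicate.
4. Run your usual search, exclude cellular proteins, and express each chain and family as a percentage of summed matrix area.

Look for collagen IV somewhere around 15–20%, though not necessarily in first place, with α1:α2 near 2:1. The evidence behind these guides is thin, so let your replicates set the tolerance. Weak collagen IV should send you back to solubilization and the NC1 peptides.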